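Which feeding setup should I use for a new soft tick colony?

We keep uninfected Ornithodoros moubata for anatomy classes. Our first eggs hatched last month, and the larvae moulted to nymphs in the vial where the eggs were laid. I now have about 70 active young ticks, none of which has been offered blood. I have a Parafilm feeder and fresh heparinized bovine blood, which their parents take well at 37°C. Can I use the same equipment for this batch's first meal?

Put the nymphs on your usual Parafilm feeder at 37°C for about an hour, then count how many have engorged. A first meal needs special handling when larvae require blood but cannot readily take it through a membrane. That happens in Ornithodoros tholozani, whose larvae are therefore immersed in blood overnight. Yours reached the nymphal stage without any blood, as is normal for O. moubata, so there is no larval meal to arrange. Set the fed nymphs aside to moult, and offer the rest another membrane meal later.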